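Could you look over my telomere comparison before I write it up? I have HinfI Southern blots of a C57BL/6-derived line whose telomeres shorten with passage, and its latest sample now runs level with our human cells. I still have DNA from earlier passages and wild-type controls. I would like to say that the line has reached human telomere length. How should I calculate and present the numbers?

Subtract the subtelomeric DNA first. Mouse HinfI fragments carry roughly 10 kb of it and human fragments only a few, so your mouse repeats are probably much shorter.

Run equal amounts of your digested mouse samples on one gel. Regress mean fragment length M on total telomeric signal I, fitting M = S + kI, and check linearity. Zero signal means zero repeats, so S estimates the subtelomeric length. Report M − S with its uncertainty alongside M, and compare it with human values corrected by their own offset.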